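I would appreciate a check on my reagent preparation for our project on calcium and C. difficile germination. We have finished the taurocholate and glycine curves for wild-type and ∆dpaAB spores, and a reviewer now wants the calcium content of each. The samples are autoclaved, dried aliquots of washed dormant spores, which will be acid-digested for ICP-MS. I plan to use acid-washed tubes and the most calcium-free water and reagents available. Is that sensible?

It is, so make the background as low as you can.

Removing trace calcium causes trouble when live spores must germinate in the treated solution. They appear to need low-micromolar amounts, perhaps as a cofactor, and depletion can make the much higher co-germinant dose look essential. Such assays should keep their ordinary background. Your samples are autoclaved and headed for digestion, so there is no germination to impair. Stray calcium would only inflate the measurement, especially for the mutant.

Use acid-washed plastic, ultrapure water and trace-metal-grade nitric acid. Digest each whole aliquot, including any residue on the tube, because heating releases calcium from spores. Carry several empty tubes through the same handling as procedural blanks.

Ask the facility for acid-matched standards, an internal standard and suitable interference control, and check recovery with a calcium spike. Subtract the blank concentration, multiply by the final volume and any dilution factor, and divide by the number of spores in the aliquot. If the mutant falls below the quantification limit, give the reviewer that limit as an upper bound.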